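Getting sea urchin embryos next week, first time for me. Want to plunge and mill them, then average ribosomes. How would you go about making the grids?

I'd dissociate the embryos and plunge the cells. Whole embryos of the common species are roughly 80 to 120 µm across, while plunging without cryoprotectant only vitrifies about 10 µm at best. Cells from blastulae or later stages are around that limit or smaller, and have plenty of ribosomes.

Hatched blastulae are easiest because the fertilization envelope is already gone. Wash them two or three times in cold calcium- and magnesium-free artificial seawater, pipette gently until they fall apart, and pass them through a 40 µm strainer. Spin at about 200 to 300 g for a few minutes and resuspend in calcium-free seawater, starting near 2 to 5 million cells per mL. Avoid ordinary PBS, which is far too dilute for marine cells. Keep them at or below their culture temperature, about 15°C for purple urchins, and freeze promptly, since stress can alter translation.

Use glow-discharged 200 mesh gold grids with a holey film, coated with poly-L-lysine. Apply 3 to 4 µL, let the cells settle for a few minutes in a humid chamber, and check for a few separate cells per square. Blot from the back, trying 4, 7 and 10 seconds, and plunge into liquid ethane. Give half the grids a brief exposure to 2.5, 5 or 10% glycerol in the same seawater just before blotting, as cell centers may otherwise crystallize. Mill the smaller cells to 150 to 200 nm, and screen a few lamellae per condition for ice reflections before milling the rest. Keep the lowest concentration that reliably vitrifies, which may be none, because excess cryoprotectant costs the contrast you need to align ribosomes.

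If you need intact embryos or early cleavage stages, whose cells are much larger, high-pressure freezing is the safer route. Pack them into carriers 100 to 200 µm deep in seawater with about 20% dextran or Ficoll, then make lamellae by cryo-lift-out. That is much slower, so arrange help before they arrive. You could also try plunging after stepwise addition of DMSO and ethylene glycol. Isolated 35 µm mouse blastomeres need only 2.33% of each, against 7.5% for intact mouse embryos, but those doses may not transfer to urchins, so test on both sides.

Ask the supplier now which species and stage you are getting, since embryos keep developing in transit and you may need to freeze on delivery day.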